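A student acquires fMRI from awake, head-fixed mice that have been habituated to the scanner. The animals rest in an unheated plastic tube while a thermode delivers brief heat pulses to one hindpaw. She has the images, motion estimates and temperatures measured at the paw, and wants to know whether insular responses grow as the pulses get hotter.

**1. When can an animal holder become a second heat stimulus?**

This happens when an anesthetized mouse in cooler air is kept at normal rectal temperature by a heated floor. Heat escapes over most of the body, and the deficit is replaced through a small contact patch. That patch can reach a noxious 44–47 °C while the back stays near 35 °C. Such a setup calls for measuring the interface over the heating pipes and, if it is too hot, warming the enclosure to about core temperature.

**2. Could that be happening in her experiment?**

No. Her mice are awake and produce their own warmth, and the tube has no heater. Nothing beneath them can drive the belly above core temperature, so she has no hot spot to map.

**3. How should she answer her question?**

She should fit the usual model of pulse timing with motion regressors, extract the insular response at each intensity, and test its slope against measured paw temperature, treating mouse as a random effect. The result needs no caveat about floor heating.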